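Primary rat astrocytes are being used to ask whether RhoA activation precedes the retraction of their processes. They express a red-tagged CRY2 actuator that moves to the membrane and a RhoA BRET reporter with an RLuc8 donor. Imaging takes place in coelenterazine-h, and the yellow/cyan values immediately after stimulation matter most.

Activate CRY2 with 100 ms of narrowband 490 nm light, initially around 55 µW/cm².

**Why avoid the absorption peak?** Illumination around 440 nm can reversibly weaken this donor's glow, elevating yellow/cyan for up to about two minutes and imitating early RhoA activity.

**Will the longer wavelength work?** CRY2 still absorbs enough to start signaling. Verify activation by watching the red tag relocate.

**Is the reporter certain to be spared in astrocytes?** Evidence across cell types is thin. Pulse reporter-only astrocytes in substrate and check that their ratio holds steady.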